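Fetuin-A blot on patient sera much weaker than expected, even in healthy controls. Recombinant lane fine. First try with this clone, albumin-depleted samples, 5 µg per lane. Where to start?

My first suspect is the albumin depletion. Fetuin-A can be lost along with albumin, particularly on less selective dye-based resins, and you don't need to deplete anyway. At roughly 0.3 to 0.6 mg/ml in healthy serum, it should be easy to detect in a fraction of a microlitre.

Start with one gel using a healthy control. Run 0.1 µl equivalent of untreated serum (about 7 µg protein, pipetted from a dilution), matched serum equivalents of the depleted and resin-bound fractions, and 5, 15 and 50 ng of recombinant. Include untreated serum both reduced and non-reduced, with an empty lane between them. That should separate these causes, in order of likelihood:

1. Depletion removed it. Untreated serum will be strong, with signal in the bound fraction. Switch to serum diluted 1:100 in sample buffer and load 5 to 10 µl.

2. The clone recognises serum fetuin-A poorly. The serum protein is heavily glycosylated and processed into two disulfide-linked chains, so it can differ from your recombinant, especially a bacterial one. Check the immunogen and recommended conditions. If non-reduced serum works, use that. If PNGase F restores the signal, glycans are interfering and I'd change antibody.

3. The blot is less sensitive than it looks. A few hundred nanograms of recombinant can flatter a weak antibody, whereas your serum lane should hold about 30 to 60 ng. If the 50 ng standard is faint too, increase the primary concentration and incubate overnight at 4°C.

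4. You loaded less than you thought. Depletion dilutes samples, and some buffers distort protein assays. Check the Ponceau and load by original serum volume.

Expect a broad band around 50 to 60 kDa, just below albumin, and block in milk because BSA can contain bovine fetuin. If untreated serum stays weak, try a polyclonal validated on human serum. For comparing patient concentrations, I'd ultimately use an ELISA, with the western as confirmation.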